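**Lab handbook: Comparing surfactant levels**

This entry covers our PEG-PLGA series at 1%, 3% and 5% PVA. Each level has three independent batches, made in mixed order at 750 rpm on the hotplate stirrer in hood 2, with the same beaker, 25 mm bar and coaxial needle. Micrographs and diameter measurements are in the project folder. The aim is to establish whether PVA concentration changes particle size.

1. Read the equipment record, because stirrer models can give different sizes at equal rpm when conditions are split between them. This series used one stirrer throughout, so no extra batches or stirrer term are needed.
2. Calculate each batch's mean diameter, because the batch is the independent unit.
3. Compare the log means by one-way ANOVA, since PVA level is the only factor varied.
4. Inspect the images, because low PVA can give rough particles.
5. Report the differences, with confidence intervals, as effects of PVA under these conditions.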